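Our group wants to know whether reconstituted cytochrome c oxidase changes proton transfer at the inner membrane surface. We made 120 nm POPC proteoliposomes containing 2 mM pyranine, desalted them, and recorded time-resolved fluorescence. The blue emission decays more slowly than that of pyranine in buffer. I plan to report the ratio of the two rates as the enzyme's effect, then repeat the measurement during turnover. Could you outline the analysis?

These decays arise when excited, protonated pyranine hands a proton to its surroundings, which removes the blue emission, while returning protons produce a long tail. Encapsulation alone can slow the first step from about 9 ns⁻¹ to around 5 ns⁻¹, probably through interaction with the abundant inner-leaflet lipid. Your ratio could therefore assign a nearly twofold effect to an enzyme that did nothing.

1. Above all, make protein-free vesicles with the same lipid, size, dye loading, buffer and pH. These are your baseline.
2. Gel-filter both preparations shortly before recording. Leftover external dye pulls the decay toward bulk behavior, so unequal cleanup can mimic a protein effect.
3. Excite near 400 nm and detect at 440–470 nm. Avoid alkaline conditions, because the trapped dye's pKa is near 7 and little would remain protonated.
4. Fit the initial decay, including the instrument response. Begin at k = 5 ns⁻¹, with bounds of 2 and 12 ns⁻¹. The result is an effective rate that may blend free and membrane-associated dye.
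5. Analyze the tail on its own. Calculate p(t) ∝ I(t)exp(t/τ), where I is the intensity and τ ≈ 5.5 ns. The late log-log slope is about −d/2 for diffusion in d dimensions, though proton scavenging by buffer can distort it.
6. Check that free dye and unfiltered vesicles look alike and that filtered vesicles are slower. A bulk-like filtered sample calls for a check on leaks and column performance.
7. Divide the proteoliposome rate by the protein-free vesicle rate.

Measure that baseline yourself, because 5 ns⁻¹ is thinly supported and may shift with buffer, pH or anionic lipid.

Finally, use lipid-tethered pyranine for the turnover experiment, with its own protein-free control. Soluble trapped dye can remain unchanged while surface proton transfer changes severalfold, so a null result with your present probe would not answer your question.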